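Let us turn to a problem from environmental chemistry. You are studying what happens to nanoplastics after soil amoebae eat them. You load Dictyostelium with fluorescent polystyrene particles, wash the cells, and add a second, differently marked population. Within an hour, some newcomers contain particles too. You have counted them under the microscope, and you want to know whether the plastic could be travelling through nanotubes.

The standard move is to add latrunculin and see whether the spread stops, but in this amoeba latrunculin does not remove the tubes. They form in 5 µM latrunculin A, and 10 µM latrunculin B gives you about 25 times the usual number, perhaps because microtubules support them. You could see continued spread and dismiss nanotubes while your dish was full of them.

What you want is 50 µM cytochalasin D. Give one dish that, another solvent alone, a third latrunculin B, and a fourth both drugs, keeping DMSO equal. After 20–60 minutes at 22 °C, examine them alive with the drugs still present. The third dish proves that you can see tubes, and the fourth should show that you can eliminate them. Do make that check, because the evidence is slim and covers only vegetative Dictyostelium.

Now subtract particle transfer in the cytochalasin dish from that in the solvent dish. You have measured cytochalasin-sensitive spread. The drug can also stop cells from eating released plastic, so watch particles cross a tube before you claim that route.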